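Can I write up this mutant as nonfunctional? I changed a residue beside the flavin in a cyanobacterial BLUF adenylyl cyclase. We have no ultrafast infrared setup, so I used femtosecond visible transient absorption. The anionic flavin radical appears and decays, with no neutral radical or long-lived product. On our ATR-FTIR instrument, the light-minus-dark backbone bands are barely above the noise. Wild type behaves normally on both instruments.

Measure cAMP production under continuous blue light before calling it nonfunctional. A mutant with those spectra can still approach wild-type catalytic efficiency.

Your instruments could be missing function for separate reasons. Transient absorption reports yield per flash, whichever wavelength you probe. If the signaling state lasts seconds, steady light can accumulate it from a yield too small to detect. ATR difference spectra, meanwhile, subtract away any protein that already has the active conformation in darkness, so they cannot confirm the laser result.

First compare visible spectra in the dark and with an LED left on. A flavin red shift of even a few nanometers is encouraging, but run the assay regardless. Measure initial rates for mutant and wild type, lit and dark, across several ATP concentrations. Fit v = kcat[E][S]/(KM + [S]) and report kcat, KM and their ratio, since a lower KM can offset slower turnover. Compare absolute dark rates for signs of pre-activation.

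Evidence for such survivors is thin, and both explanations remain proposals. Your own rates will settle this case.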